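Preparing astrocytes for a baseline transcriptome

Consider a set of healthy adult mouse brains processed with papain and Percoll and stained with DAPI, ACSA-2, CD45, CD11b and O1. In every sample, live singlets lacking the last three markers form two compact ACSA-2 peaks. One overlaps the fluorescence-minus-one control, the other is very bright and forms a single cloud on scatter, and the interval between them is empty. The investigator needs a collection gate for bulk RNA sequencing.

The conventional gate, which takes everything above the fluorescence-minus-one control, is appropriate for these samples.

That gate fails when a brain preparation contains an ACSA-2-intermediate population with its own scatter profile. Such events pass the viability and lineage gates and add both neuronal and endothelial RNA, however poorly the neurons survive. Here, nothing lies between the negative and bright peaks, and the positive events share one scatter profile. The ordinary gate therefore already selects just the bright astrocytes. Moving the threshold into that peak would discard good cells, and comparing broad and bright-only sorts would mean collecting the same events twice.

The sort proceeds in the standard way.

1. Select cells on forward and side scatter, and remove doublets by comparing pulse area with pulse height.
2. Retain DAPI-negative events.
3. Exclude events positive for CD45, CD11b or O1. These exclusions remain useful because myeloid Fc receptors can capture antibody and oligodendrocytes can stain weakly for ACSA-2.
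4. Place the ACSA-2 threshold just beyond the upper edge of the control, and collect all events above it.
5. Apply the same settings to each animal, and save the plots with the sample records.
6. Keep the collected cells cold, lyse them promptly, and check RNA quality before preparing libraries.
7. Confirm identity in the sequencing data using log2 transcripts per million. Aldh1l1, Slc1a2 and Aqp4 should be abundant. Routine markers of other lineages, including Snap25, Pecam1, Mog, Pdgfra and Pdgfrb, should be very low.

Libraries that pass this ordinary quality check can be analyzed as astrocyte transcriptomes without any adjustment for gate composition. The decision rests on the staining seen in these preparations, so the plots should be inspected afresh if later work uses a different age, brain region, enzyme or disease model.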